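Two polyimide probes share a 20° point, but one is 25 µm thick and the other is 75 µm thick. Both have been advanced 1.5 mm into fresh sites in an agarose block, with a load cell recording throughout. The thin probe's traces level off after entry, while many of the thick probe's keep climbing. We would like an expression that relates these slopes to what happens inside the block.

Start by dividing stage travel x into penetration z and gel displacement δ. For perimeter P and a roughly uniform frictional stress τ, a simple model gives F = Ftip + τPz.

Before puncture, z = 0 and Ftip ≈ Kiδ, defining the initial slope Ki. Afterward, the slope is

Ke = dFtip/dx + τP(dz/dx).

A straight crack advances with the tip, so Ftip stays nearly constant, dz/dx ≈ 1, and mainly friction remains. With conical cracks, which thick or blunt tips favor, penetration lags and compression accumulates. The first term can then make Ke tens of times larger.

Calculate φ = Ke/Ki for each trial. In short insertions, straight cracks typically fall below about 0.3. However, both terms raise φ, so force alone cannot separate them.

Two further observations are therefore needed. Film with DiI at 2 mg/mL in ethanol to reveal crack shape and z. Then assess friction through withdrawal force or filmed, lubricated repeats, which can lower force severalfold. Average only within a crack mode. Agreement between labs is incomplete, so test this picture in your gel.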